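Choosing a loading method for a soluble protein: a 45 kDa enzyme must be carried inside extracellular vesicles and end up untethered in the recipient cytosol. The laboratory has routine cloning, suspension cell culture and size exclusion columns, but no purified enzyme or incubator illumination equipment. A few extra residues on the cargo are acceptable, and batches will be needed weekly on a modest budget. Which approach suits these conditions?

I would fuse the enzyme to the C terminus of CD63 through a self-cleaving mini-intein, such as Synechocystis DnaB with C1A to block N-terminal cleavage and S155D to favour cargo release. CD63 carries it into the vesicle lumen, and the intein releases it without light, drugs or purified protein.

Transfect suspension HEK293 cells with about 1 µg DNA and 3 µg PEI per mL. Include VSV-G as roughly 10% of the DNA if a viral fusogen is acceptable, because endosomal escape usually limits delivery. Harvest at 48 to 72 hours, clarify, concentrate at 100 kDa and run size exclusion. Store single-use aliquots at −80 °C with trehalose and albumin.

On the first batch, blot for the free 45 kDa band and confirm that it resists proteinase K unless detergent is present. Then measure activity in recipient cells against a non-cleaving intein control. Warming isolated vesicles is unlikely to free more cargo from DnaB, so if release is poor, change the production conditions or try the C-terminal cleavage variant of Mtu RecA. Once it works, a stable pool reduces weekly costs, although VSV-G should stay transient or inducible because it is toxic.

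If the intein cleaves too early in producer cells, try TimeSTAMP without asunaprevir. It appears to cleave slowly enough to load anyway, whereas the drug can leave cargo tethered even after washout. Compare free enzyme per particle, since cargoes may differ. If the enzyme cannot tolerate direct fusion to CD63, try rapalog-induced FKBP/FRB recruitment, which leaves a tag of about 12 kDa.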